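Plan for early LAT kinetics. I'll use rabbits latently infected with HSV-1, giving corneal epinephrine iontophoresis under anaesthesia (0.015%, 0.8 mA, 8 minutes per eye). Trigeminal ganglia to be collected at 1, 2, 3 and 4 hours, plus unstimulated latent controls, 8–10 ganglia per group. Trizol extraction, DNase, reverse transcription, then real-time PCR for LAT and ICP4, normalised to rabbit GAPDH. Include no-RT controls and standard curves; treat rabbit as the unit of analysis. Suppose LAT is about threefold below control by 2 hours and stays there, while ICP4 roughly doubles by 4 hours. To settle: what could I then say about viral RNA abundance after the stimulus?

If this result were misleading despite clean no-RT controls and good standard curves, the first place to look would be the denominator, since neither check shows that GAPDH stays constant. An apparent threefold fall in LAT would require GAPDH to triple across the whole ganglion within two hours. That is unlikely for an abundant, fairly long-lived message pooled from many neurons and glia, when the stimulus is applied to the cornea and reaches only a minority of those neurons. A shared denominator also moves both targets in the same direction. Tripled GAPDH would imply a sixfold ICP4 rise, while halved GAPDH would imply a sixfold LAT fall. The roughly sixfold change in the ICP4-to-LAT ratio at four hours is independent of GAPDH altogether. Modest drift could alter the sizes, and would show in raw GAPDH Ct values at equal RNA input, but it cannot create the pattern.

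A second possibility is unequal latent load, because each time point uses different animals. However, fewer viral genomes would tend to lower both transcripts. An unusually heavily infected control group could exaggerate the LAT fall, but would then tend to conceal the ICP4 rise. Load therefore adds scatter, particularly around the smaller ICP4 effect, without readily explaining opposite changes.

The straightforward reading stands. Relative to GAPDH and unstimulated latent controls, ganglionic RNA containing the LAT amplicon falls to about a third by two hours and remains there through four hours, while ICP4 RNA roughly doubles by four hours. This is consistent with an early shift towards lytic gene expression after the procedure as a whole, including anaesthesia and current. These are tissue-average abundances, so they do not separate altered transcription from altered decay, place both changes in the same neurons, or show that LAT loss causes reactivation.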